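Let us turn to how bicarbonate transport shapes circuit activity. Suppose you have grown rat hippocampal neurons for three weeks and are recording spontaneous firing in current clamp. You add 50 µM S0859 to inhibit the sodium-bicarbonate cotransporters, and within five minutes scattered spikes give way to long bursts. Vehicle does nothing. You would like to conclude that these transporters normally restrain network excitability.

Notice that GABA-A inhibition is what keeps this mature network in check. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, so you would expect bursting whatever the transporters do. The evidence is limited, so check your own cells. In tetrodotoxin, puff isoguvacine at several holding voltages before, during and after treatment. A flatter current-voltage slope, beyond vehicle rundown, indicates receptor block. Credit the transporters only when an independent manipulation, such as knockdown, reproduces the bursts with GABA-A conductance intact.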